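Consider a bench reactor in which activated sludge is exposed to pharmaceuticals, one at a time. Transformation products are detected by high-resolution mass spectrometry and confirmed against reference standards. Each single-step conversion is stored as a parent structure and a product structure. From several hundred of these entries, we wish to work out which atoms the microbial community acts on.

The natural first attempt is to run RXNMapper and read off the changed bonds. To see the difficulty, follow how a record arises.

A hydroxylation consumes the parent and an oxygen donor, but only the parent and product are stored. The product therefore contains one oxygen with no recorded source. Suppose the mapper fills that position with the parent's carbonyl oxygen. It must then infer a bond formed at the true site and a bond broken at the untouched carbonyl. The label becomes the true site plus false ones.

It follows that we should preserve the shared structure and leave new atoms unmatched. Standardise charges and tautomers, find the maximum common substructure (MCS), and label the parent atom that gains a neighbour.

It also follows that scoring any overlap as success hides the error. Against manual labels, count exact, partial and neighbour-only matches separately.

Expect RXNMapper to lose approaching one exact label per five records relative to MCS, while LocalMapper keeps pace. The mechanism is plausible but unquantified, and the ranking comes from one database, so inspect your own partial matches.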